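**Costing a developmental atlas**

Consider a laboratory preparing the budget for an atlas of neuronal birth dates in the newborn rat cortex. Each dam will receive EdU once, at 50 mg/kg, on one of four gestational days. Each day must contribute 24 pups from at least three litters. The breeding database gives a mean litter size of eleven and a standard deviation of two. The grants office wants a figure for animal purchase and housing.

The cost depends on pups per treated dam, which the database does not record. A single EdU dose above roughly 25 mg/kg can lower that yield, leaving the atlas unfinished when the money runs out. For illustration, a loss of one quarter would require about a third more dams, and a loss of half would double the bill.

The economical remedy is to rewrite the protocol at 25 mg/kg. Neurons remain readily detectable at 10 to 25 mg/kg, and litter size changes little.

Expected yield is then m = L × r, with the untreated mean L equal to eleven and the retained fraction r near one. For approximately 95% assurance at each age, the number of dams n must satisfy n × m − 1.645 × 2 × √n ≥ 24. Three meet this condition, so the budget should cover purchase and housing for twelve pregnant dams.

Because evidence on the threshold is limited, purchases should be phased. If early litters fall below the database figures despite strong labeling, reduce the dose toward 10 mg/kg and revise the forecast.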